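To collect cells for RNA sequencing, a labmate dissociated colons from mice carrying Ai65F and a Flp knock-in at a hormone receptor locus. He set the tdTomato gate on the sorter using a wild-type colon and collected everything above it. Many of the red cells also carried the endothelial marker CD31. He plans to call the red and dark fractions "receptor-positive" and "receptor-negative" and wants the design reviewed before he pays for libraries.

The libraries should wait until he has run colon from Ai65F mice that lack Flp. A wild-type sample measures autofluorescence but cannot reveal what the reporter does unaided. In gut, bladder and tracheal vessels, this reporter can yield true tdTomato without a driver, which makes his red endothelial cells probable background. Sequencing them would give the supposed receptor population a misleading vascular signature.

He should match reporter dosage, digestion, antibodies and sorter settings, then compare genotypes within each cell type. Populations that are red in both cannot be assigned to the receptor or its lineage by color. What is known of this background is qualitative and comes from imaging, so his own control must establish how much reaches the gate. If control endothelium is dark, he can follow up the signal as Flp-dependent.

The name "receptor-negative" needs testing as well. He should measure receptor transcript in individual cells from both fractions. Most expressing colon cells could be in the dark tube, even if this cross performs well in other tissues.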